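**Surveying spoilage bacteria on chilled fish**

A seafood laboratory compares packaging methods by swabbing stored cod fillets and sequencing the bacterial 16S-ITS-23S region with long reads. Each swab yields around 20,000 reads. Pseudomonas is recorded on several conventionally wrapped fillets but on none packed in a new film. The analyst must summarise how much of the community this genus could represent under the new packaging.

These data alone support no upper limit. Sampling theory suggests 3/N, or 0.015%, but assumes that the target is recovered as efficiently as its neighbours. With relative recovery r, the limit becomes about 3/(N × r). Failures of amplification or classification can push r so close to zero that a genus constituting a tenth of the flora leaves no trace. Neither a safety margin nor detection on other fillets repairs the estimate.

The decisive step is to examine the same extracts with different primers. Use short-read 16S sequencing, or Pseudomonas qPCR paired with total bacterial qPCR, and include extraction blanks and known positives. A result clearly above the blanks overturns the zero. A negative permits a ceiling at that assay's validated detection limit, expressed as a fraction of 16S copies.

How often dropout occurs is uncertain, and experience differs among laboratories. Analysts should therefore pass a known mixture of fish isolates through their entire procedure, which tests recovery for those isolates only.

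An unconfirmed result should read: "Pseudomonas was not detected in approximately 20,000 reads per swab. The method can miss abundant organisms, so low abundance has not been established."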